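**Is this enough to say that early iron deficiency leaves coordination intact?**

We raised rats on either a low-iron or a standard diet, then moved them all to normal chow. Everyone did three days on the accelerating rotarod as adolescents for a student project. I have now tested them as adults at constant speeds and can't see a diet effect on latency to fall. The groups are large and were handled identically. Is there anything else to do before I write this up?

**Best answer**

Fall latency mixes coordination with acquired skill, and your rats had three days to acquire some. If the low-iron group was impaired but able to learn, it could have closed the gap at all your speeds. Identical handling doesn't guarantee identical benefit, and large groups won't remove that bias.

Get the student's records, list trials and ages per rat, and view both datasets by trial and sex. Then test adults from each diet that missed the project, making the constant speeds their first motor test.

If you have no spare rats, use something hard and new, like a rod that rapidly switches direction. Redo your usual protocol around the same day to separate this from ageing. A deficit only in fresh rats or on the new task suggests compensation, though difficulty alone could explain the latter. Finding none strengthens your conclusion.

The idea rests on thin mouse evidence. You could check it by randomising prior training and estimating its interaction with diet. If you publish now, put the adolescent testing in the result sentence and say that compensation cannot be ruled out.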